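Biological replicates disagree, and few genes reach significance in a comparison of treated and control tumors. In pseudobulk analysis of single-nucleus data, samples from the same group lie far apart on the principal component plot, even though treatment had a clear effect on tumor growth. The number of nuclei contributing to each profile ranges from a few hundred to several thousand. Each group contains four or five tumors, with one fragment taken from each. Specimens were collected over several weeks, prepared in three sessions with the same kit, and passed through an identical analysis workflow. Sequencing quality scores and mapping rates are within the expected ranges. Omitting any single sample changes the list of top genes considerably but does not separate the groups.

The likeliest cause is that single fragments capture different mixtures of viable tumor, necrosis, stroma and immune cells, and this regional variation swamps the treatment effect. The unstable gene list suggests a noisy, underpowered comparison rather than one bad sample.

The quickest check is to color the principal component plot by tumor cell fraction, hypoxia score, nuclei count, preparation session and collection date, then inspect the genes driving the first few components. Lineage or hypoxia genes point to sampling. In that case, build pseudobulks separately for each cell type and test proportions separately. If hypoxia still dominates within tumor cells, compare matching states, remembering that treatment may itself change their abundance.

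Uneven recovery comes next. A few hundred nuclei usually suffice for one cell type, but become thin when divided among several. Downsample the large profiles to match the smallest, and see whether comparable scatter appears. Check QC losses and ambient RNA by sample too, since filters can remove damaged, responding cells. If the mitochondrial cutoff depleted necrotic fragments, try a ceiling near 50%, keep clusters with clear lineages, and compare results with and without them. Sum raw counts, require roughly 30 to 50 nuclei per cell type per tumor, and use robust edgeR or voom with sample quality weights.

Clustering by session or date would indicate a handling effect, which an identical kit does not prevent. Include session in the model, provided the groups overlap across sessions. If they were prepared separately, only new, balanced preparations will resolve it. Also check time to freezing and time since the last dose, because a transcriptional response can fade while the size difference persists.

If the groups still overlap, ranked gene set testing may detect a coordinated shift that individual genes miss. Avoid dropping inconvenient samples or treating nuclei as replicates, as both manufacture significance. For the next attempt, pool three or four regions per tumor, check adjacent histology, balance sessions, and aim for six to eight tumors per group. Bulk RNA sequencing of separate leftover fragments is an inexpensive way to confirm regional variation first.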